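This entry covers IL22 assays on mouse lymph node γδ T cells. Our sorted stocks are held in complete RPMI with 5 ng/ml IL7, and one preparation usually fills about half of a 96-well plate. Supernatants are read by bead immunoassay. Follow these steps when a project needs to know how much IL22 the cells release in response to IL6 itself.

1. **Wash away the stock medium and prepare stimuli without IL7.** IL7 may magnify the IL6 response without raising background, so blank subtraction cannot correct for it.
2. **Plate one arm without IL7 and one with 5 ng/ml.** This comparison matters most, so preserve it when cells are short.
3. **Add 0, 1, 10 or 50 ng/ml IL6 in quadruplicate.** A saturating dose alone could mask cooperation.
4. **Give each arm separate IL23 plus IL1β wells.** These show whether the cells can still respond.
5. **Read IL22 and live counts at 24 hours.** This limits deprivation, although slower effects may be missed.
6. **Subtract each arm's own vehicle mean, then compare the increases.** A repeatedly greater increase with IL7 suggests synergy. Confirm it per live cell, because better survival looks similar.
7. **If deprived cells decline, shorten the assay or retain minimal IL7.** Record that response as conditional on IL7.
8. **Repeat with fresh preparations.** The synergy is known only from one lymphoma line, and washing may leave priming intact.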